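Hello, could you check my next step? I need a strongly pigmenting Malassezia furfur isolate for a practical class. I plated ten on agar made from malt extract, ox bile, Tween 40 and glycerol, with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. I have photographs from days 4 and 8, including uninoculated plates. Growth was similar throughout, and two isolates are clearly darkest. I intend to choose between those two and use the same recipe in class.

Your plan is sound, and you can choose from the photographs you have. I checked your ingredients because screens on plain Tween 80 agar, at these tryptophan levels, can underrate good producers and need repeating on a different base. What you made is peptone-free mDixon, which already supports pigmentation and indole production, so that concern does not apply.

1. Pick a dose and day at which the two leaders have not reached their darkest colour. Try 0.25 mg/ml on day 4 first.

2. Use the uninoculated plates to allow for the tint of malt and bile, then compare each isolate with its own plate lacking tryptophan.

3. Score the surrounding agar as well as the colony, because some pigment is secreted.

4. Take the isolate with the greater increase in colour, and keep the other as a reserve.

Since growth was similar, it is unlikely to explain a clear difference. You are not trying to certify a low producer, so the lighter isolates need no further testing. Prepare the class plates as before.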